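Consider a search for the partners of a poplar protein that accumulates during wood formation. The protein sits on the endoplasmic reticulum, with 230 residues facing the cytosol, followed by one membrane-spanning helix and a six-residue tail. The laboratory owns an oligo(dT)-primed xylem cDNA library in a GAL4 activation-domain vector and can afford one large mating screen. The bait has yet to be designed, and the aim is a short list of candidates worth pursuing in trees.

Screen with the whole protein, placing the DNA-binding domain at its N-terminus and keeping the native stop codon. A soluble bait looks better suited to nuclear reporters, but it would miss every partner whose binding depends on the anchor region. Tail-anchored baits can give selective signals with their helices in place.

Build a second bait ending just before the helix. Before screening, check both for expression and self-activation, and hold the shorter one as a fallback.

Sequence the recovered preys. For each tail-anchored hit, rebuild full-length and anchorless versions, then test all four combinations in both orientations under histidine and adenine selection. Include empty vectors and an unrelated tail-anchored protein from the same membrane, which exposes nonspecific helix association. Library fragments can gain partners that the complete protein lacks, so the full-length retest matters.

A hit lost on truncation remains a candidate. If the deletion is expressed, the signal needs the anchor region, whether for contact or for localization. Experience with this approach is narrow, so confirm hits by co-localization and reciprocal co-immunoprecipitation.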